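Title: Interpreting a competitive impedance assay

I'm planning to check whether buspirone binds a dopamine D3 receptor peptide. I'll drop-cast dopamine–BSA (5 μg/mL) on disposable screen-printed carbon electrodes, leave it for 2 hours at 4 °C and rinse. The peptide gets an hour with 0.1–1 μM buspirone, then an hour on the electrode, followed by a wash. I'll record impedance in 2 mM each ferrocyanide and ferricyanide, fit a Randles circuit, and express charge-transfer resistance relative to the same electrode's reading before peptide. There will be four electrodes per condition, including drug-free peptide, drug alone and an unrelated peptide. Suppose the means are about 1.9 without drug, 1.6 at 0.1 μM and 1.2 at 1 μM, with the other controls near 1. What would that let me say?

I'll follow the peptide, starting in the tube, where it either binds buspirone or stays free. It could also be lost through drug-induced aggregation, but that seems unlikely at 1 μM or below.

Next it meets the electrode, where drop-casting leaves variable amounts of dopamine–BSA. Could that create the trend? Each electrode is its own reference, which removes most baseline variation. The remaining differences in capture capacity would have to be severalfold, and line up with dose across sets of four, to shrink a rise of 0.9 to 0.2. I doubt that.

The peptide could also stick to exposed carbon or albumin, but the unrelated peptide staying near 1 argues against general fouling. Washing removes unbound material, and what remains hinders the redox probe. Drug alone stays near 1, so buspirone isn't simply lowering the resistance itself.

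I could therefore say that buspirone inhibits peptide capture in a concentration-dependent way, supporting binding to the peptide in competition with immobilized dopamine. The peptide signal falls by about 33% at 0.1 μM and 78% at 1 μM, putting half-inhibition between those doses. I wouldn't call that a dissociation constant or extend it to the intact receptor.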